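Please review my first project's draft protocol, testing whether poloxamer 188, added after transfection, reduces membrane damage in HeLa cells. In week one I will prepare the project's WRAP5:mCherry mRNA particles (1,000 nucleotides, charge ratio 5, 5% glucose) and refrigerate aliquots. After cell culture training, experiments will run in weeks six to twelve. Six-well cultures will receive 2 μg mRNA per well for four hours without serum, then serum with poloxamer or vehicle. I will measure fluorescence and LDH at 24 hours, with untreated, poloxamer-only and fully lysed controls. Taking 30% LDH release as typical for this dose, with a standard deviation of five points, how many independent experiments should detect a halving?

Halving 30% release gives a difference of 15 points, or three standard deviations. If five points is the variation between independent experiments, a two-sided t test at the 5% level has just under 80% power with three experiments per condition and over 90% with four. That calculation assumes the particles really produce 30% release when the experiments are run.

The assay registers LDH activity in the medium. Serum contributes some, and poloxamer might affect the measurement, but the untreated, poloxamer-only and lysed controls largely cover these effects. If the medium is replaced at four hours, early leakage is discarded equally in both arms, leaving the period in which poloxamer can act.

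Low LDH, however, can mean either that membranes were protected or that little damaged them. These particles will have spent five to eleven weeks refrigerated in glucose solution. They are noncovalent peptide complexes that may aggregate or adsorb to the tube, and a 1,000-nucleotide mRNA can be inactivated by a single break. Any stability seen with siRNA or plasmid complexes would not establish stability for this cargo. How quickly this formulation deteriorates is uncertain, but the schedule depends on it remaining unchanged for nearly three months.

If aged particles gave only 10% release, a halving would be five points, requiring about 17 experiments per condition at the same standard deviation. Progressive ageing would also add variation between runs. Weak mCherry fluorescence might reveal a problem, but only after the stock had been committed, and fluorescence does not measure membrane damage.

The main risk is therefore a false negative from deteriorated particles, which a few extra replicates would not fix. The mRNA should be kept in aliquots at −80 °C and the particles prepared fresh on each transfection day. With that change, and taking the stated 30% as applying to the medium sampled, four independent experiments should detect a halving.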